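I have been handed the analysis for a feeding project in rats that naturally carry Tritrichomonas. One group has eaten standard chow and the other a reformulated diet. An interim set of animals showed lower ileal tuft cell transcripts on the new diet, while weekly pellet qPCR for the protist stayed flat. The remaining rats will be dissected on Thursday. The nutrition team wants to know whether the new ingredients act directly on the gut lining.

A quick write-up would credit the diet with a direct effect, when it may simply support fewer protists. In mice, pellet copies can stay flat while the cecal population declines, and tuft transcripts follow the cecal population. The evidence is narrow even there, so I must check it in rats.

On Thursday I need cecal contents, pellets and distal ileum from every animal. I will extract about 150 mg of contents or pellets, bead-beating before and after five minutes at 95°C. Then I will measure ribosomal DNA copies against an amplicon dilution series starting at 10⁷. Ileal contents are too erratic for this, and cecal succinate could remain high even with a diminished response.

The deciding step is to plot Pou2f3 against each burden measure, then model it on cecal copies, diet and sex. If the reformulated group just sits lower on a common line, I will report an association with reduced burden. If diet still matters at equal burdens, something else is probably involved, although that could include the microbiota.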